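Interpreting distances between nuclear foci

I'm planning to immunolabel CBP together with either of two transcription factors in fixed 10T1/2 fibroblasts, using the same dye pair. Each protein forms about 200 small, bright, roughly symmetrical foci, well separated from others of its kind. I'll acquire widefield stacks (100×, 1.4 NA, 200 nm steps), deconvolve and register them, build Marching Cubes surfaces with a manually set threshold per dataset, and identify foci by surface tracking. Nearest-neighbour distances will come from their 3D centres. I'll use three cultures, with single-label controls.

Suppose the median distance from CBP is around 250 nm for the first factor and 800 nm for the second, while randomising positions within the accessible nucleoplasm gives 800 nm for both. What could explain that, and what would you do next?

The manual threshold is the subjective step, since it sets each focus's outline. However, raising or lowering it shrinks or expands a bright, symmetrical spot around nearly the same centre. It would matter if foci were lopsided, merged with neighbours or were dim enough to drop out, and yours are none of these. Centre shifts of roughly tens of nanometres at most cannot explain a 550 nm difference.

The natural explanation is that **CBP foci lie preferentially near the first factor's foci**, while the second factor shows no preferential proximity by this measure. Both randomised medians are 800 nm, so focus density and available space do not account for the difference. Registration and the shared dye pair deal with chromatic offset, and the single-label controls cover bleed-through.

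Centres can be located much more precisely than the optical resolution, so 250 nm suggests neighbouring or partly overlapping structures, perhaps at shared regulatory chromatin or around the same nuclear body. It does not establish direct binding, which occurs over a few nanometres.

Next, I would plot the full distance distributions against their randomised counterparts for each nucleus, estimate the excess fraction of close pairs, and summarise by culture. Then I would test what drives the proximity by activating the first factor or disrupting its candidate CBP-binding domain, keeping the second factor as the comparison.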